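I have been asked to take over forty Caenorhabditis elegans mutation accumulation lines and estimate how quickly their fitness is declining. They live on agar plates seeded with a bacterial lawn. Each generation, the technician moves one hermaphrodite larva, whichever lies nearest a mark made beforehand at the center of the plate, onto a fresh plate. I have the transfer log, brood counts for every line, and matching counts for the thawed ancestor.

A hasty report would wrongly blame lost fitness on picking from the center. That concern belongs to microbial colonies, where many cell generations separate a starved interior from a growing rim. Repeatedly sampling the interior favors slower, hardier cells, so the whole colony should be resuspended before transfer.

These lines pass through one worm every generation. No colony of competing descendants develops between bottlenecks, and there is nothing to mix. I will keep the routine, express brood counts relative to the ancestor, and estimate decline per generation with lines as replicates.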